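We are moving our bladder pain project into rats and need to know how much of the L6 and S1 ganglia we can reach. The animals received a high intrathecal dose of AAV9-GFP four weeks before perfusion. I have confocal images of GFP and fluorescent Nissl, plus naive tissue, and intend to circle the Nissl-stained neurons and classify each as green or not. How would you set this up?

In mice, such dosing can leave bright neurons Nissl-negative and replace others with satellite cell nodules, so circling alone can understate delivery and conceal toxicity. Whether your rats behave similarly needs checking.

Circle N nucleated neurons with GFP hidden, and count P positives using a threshold from naive tissue. Then search unsaturated GFP images for A additional positive, nucleated neurons. Present 100 × P/N alongside the reasoned but unvalidated correction, 100 × (P + A)/(N + A). Grade neighboring H&E sections blind for nodules and, if lesions appear, report transduction among surviving neurons.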